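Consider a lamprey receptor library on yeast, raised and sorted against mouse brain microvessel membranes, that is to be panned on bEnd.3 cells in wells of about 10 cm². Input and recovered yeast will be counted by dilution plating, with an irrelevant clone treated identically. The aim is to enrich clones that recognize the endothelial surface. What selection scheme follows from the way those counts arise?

A yeast is counted if anything holds it through washing. A culture well offers cells, their matrix and nonspecific sites, so approximately:

Recovery = cell capture + matrix capture + background.

The irrelevant clone estimates only background. Exceeding it leaves the first two terms unseparated. Matrix cannot be assumed negligible, since such a pool can initially give roughly triple the recovery on decellularized matrix that it gives on cells.

We therefore need a surface with matrix alone. Culture 90% confluent bEnd.3 for 4–6 days with 5% dextran sulfate of about 500 kDa, decellularize without enzymes, and confirm retention.

Whatever is captured gets regrown, so this surface should come first in every round. At 4°C, block both wells for 30 minutes in PBS with 1% BSA. Rock 8.5 × 10⁶ induced yeast on matrix for two hours, transfer unbound yeast with two washes to normal confluent cells, rock two hours, wash three times and recover.

Define R = (recovered/applied on cells) ÷ (recovered/applied on matrix). R can exceed ten within three rounds, though subtraction's share of that rise remains unknown. Subtract from round one and calculate R each time.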